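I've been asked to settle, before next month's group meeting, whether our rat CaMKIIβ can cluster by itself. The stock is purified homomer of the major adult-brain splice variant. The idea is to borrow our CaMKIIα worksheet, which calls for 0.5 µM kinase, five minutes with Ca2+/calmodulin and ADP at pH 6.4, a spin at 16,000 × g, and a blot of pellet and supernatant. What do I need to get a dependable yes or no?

The line I must change is the spin. Under these conditions, induction barely adds to the β pellet at 16,000 × g, yet it gives a clear increase at 100,000 × g. Copying the worksheet would hand me a false no, and a handsome α control wouldn't warn me, since α pellets well at the lower force. I'll pre-clear the stock, prepare induced tubes and non-induced EGTA tubes, and compare their pellets after the same run. I'm booking the ultracentrifuge for 100,000 × g, 30 min, at 4 °C.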